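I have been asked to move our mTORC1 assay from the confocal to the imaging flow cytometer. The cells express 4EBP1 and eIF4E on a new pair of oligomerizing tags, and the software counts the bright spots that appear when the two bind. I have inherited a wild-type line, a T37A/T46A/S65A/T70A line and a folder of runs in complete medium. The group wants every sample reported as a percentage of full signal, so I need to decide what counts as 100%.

My first thought is the four-alanine line, but in multivalent reporters that mutant can still gain spots when mTORC1 is inhibited, probably through other regulated sites. Changing the detector won't remove that response. Its fed value would set my ceiling too low and inflate every percentage.

I need 4EBP1 with every serine and threonine changed to alanine. The extra sites are unmapped, so I can't just pick one. I'll also build Y54A/L59A, which cannot bind eIF4E, to expose clumping by the new tags. A third version, keeping the four major sites but losing the other serines and threonines, should behave like wild type if heavy mutation is harmless.

Each line gets vehicle or 50 nM Torin1 for about 12 hours. I'll titrate induction, gate on matched fluorescence and score cells with more than ten spots in triplicate, adjusting that cutoff to the cytometer's background.

The evidence comes from one cytosolic design, and labs disagree, so the inherited mutant goes into this test too. My 100% reference must read equally high in both treatments.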